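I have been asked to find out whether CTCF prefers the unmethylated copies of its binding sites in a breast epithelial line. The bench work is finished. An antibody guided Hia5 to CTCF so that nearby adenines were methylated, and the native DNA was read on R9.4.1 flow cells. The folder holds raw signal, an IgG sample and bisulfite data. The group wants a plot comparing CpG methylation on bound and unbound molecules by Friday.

Added 6mA shifts the pore current around neighbouring CpGs, and my bound molecules are the ones carrying it. Megalodon's all-context model would give me both marks at once, but it loses much of its CpG accuracy on such DNA. I could end up plotting caller error as a binding preference.

So I'll take CpGs from Nanopolish, whose hidden Markov model stays accurate without modelling 6mA. After Guppy high-accuracy basecalling and minimap2 alignment, I'll run `nanopolish index` and `nanopolish call-methylation`. Log-likelihood ratios of at least 1.5 count as methylated, those of −1.5 or less count as unmethylated, and the rest stay out of my fractions.

Binding needs its own pass. I'll score 6mA with nanoHiMe in 50-bp windows, tune the cutoff against IgG starting from a log-likelihood ratio of 32, and join the outputs by read and position.

The evidence for this choice is narrow, and I don't know which way errors would lean. Before plotting, I'll check correlations and mean signed differences against bisulfite, both inside and outside labelled regions.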